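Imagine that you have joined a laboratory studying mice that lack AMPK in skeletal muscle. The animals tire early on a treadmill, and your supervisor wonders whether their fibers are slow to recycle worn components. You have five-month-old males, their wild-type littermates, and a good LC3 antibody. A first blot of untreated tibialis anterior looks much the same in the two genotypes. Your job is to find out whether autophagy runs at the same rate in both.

Most people would begin by quantifying those bands. But fast production with fast disposal can leave the same amount of LC3-II as slow production with slow disposal. You have to obstruct disposal and see how much piles up.

Colchicine does that, and it usually works in mice that are eating normally. Some laboratories see no rise, for reasons nobody has established, so your most important step is a pilot in your own fed wild types. Inject 0.4 mg/kg or vehicle intraperitoneally at 0 and 24 hours, and collect the tibialis anterior at 48. Look for a clear increase in LC3-II, and use the variance to choose your numbers. Five per group will catch only large effects.

Next, give each genotype a fed vehicle group and a fed colchicine group. If the pilot worked and you care about basal flux, those four are enough.

What if the pilot was flat? Please leave the dose alone, because 0.6 mg/kg can be lethal. Add matching groups fasted during treatment, which stimulates autophagy while clearance is restricted. Add them also if induction is your question. Get explicit approval first, since two days without food can take about a fifth of body weight and reach humane endpoints, and frail mutants may not cope. Provide water, monitor closely, and pilot the shortest fast that gives accumulation.

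Blot the genotypes together at about 100 µg per lane and normalize to a loading control. Flux is the colchicine mean minus the vehicle mean for each genotype and diet. Test the genotype-by-colchicine interaction within each diet.

Remember that flat fed controls leave basal flux unresolved, and a fasted difference speaks only to induced flux. Finally, back up any difference with vesicle counts by electron microscopy, and check transcription with LC3 mRNA. Don't lean on p62 alone, because fasting can raise it.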